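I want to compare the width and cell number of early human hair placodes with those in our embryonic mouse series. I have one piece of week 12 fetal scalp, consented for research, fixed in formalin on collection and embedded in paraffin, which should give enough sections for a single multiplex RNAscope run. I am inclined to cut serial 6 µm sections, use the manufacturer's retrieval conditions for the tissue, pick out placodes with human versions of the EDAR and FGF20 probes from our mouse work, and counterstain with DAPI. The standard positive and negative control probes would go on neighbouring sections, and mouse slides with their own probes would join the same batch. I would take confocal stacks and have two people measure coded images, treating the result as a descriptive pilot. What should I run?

With tissue for only one run, my main worry is that the heat and protease that expose the RNA also erode the nuclei I need to count. However, this scalp was fixed on collection, and I am using the conditions intended for it. A gentler treatment chosen by guesswork could lose a modest FGF20 signal, and a titration would consume the placodes themselves. I think it likely that DAPI in confocal stacks will remain countable.

Formalin also adds autofluorescence, but the brightest sources should be red cells in the dermis, away from the epithelium I am measuring. The neighbouring negative control will show that background, while the positive control will distinguish degraded RNA from absent expression. Paraffin processing shrinks tissue, perhaps unequally between species, so a small difference in width would mean little. Cell number should be less affected, and that is adequate for a pilot.

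The probes could influence where my observers see a placode's edge, since EDAR may extend into the surrounding basal layer and human expression need not match mouse. Still, focal FGF20 and crowded, elongated nuclei give them two further guides in the same image. Some follicles may already be germs by week 12, but their downgrowth will be visible, and because follicles arise asynchronously I expect some placodes too, though I cannot be certain. A glancing cut would understate width, which serial sections address by letting me find each centre.

None of this justifies spending scarce tissue on changes. I will run the serial 6 µm sections with EDAR, FGF20 and DAPI under the manufacturer's conditions, with the controls and mouse slides in the same batch, and report the two observers' coded measurements as a description of one specimen.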